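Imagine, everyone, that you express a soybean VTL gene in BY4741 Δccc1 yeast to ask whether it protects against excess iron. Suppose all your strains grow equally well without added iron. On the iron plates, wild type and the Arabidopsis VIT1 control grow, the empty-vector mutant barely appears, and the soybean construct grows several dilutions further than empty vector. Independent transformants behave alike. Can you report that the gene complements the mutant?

Yes, you can. Background becomes a worry when a VTL fails to rescue. Medicago VTL4 and VTL8 show nothing in BY4741 Δccc1 although they partially rescue the DY150 mutant, so a BY4741 negative needs retesting in DY150 on 5 mM FeSO4.

But look at our soybean spots. They reproducibly beat empty vector, and the controls behave. A strain's tendency to miss activity takes nothing away from activity that you can plainly see. You have no need of a second background here, so photograph the plates and report the rescue.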